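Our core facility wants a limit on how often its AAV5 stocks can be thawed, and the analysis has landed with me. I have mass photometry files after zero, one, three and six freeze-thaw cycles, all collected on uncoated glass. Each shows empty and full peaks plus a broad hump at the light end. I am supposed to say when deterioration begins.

Broad low-mass counts can accompany intact capsids binding to glass and coming off again. My hump could therefore reflect surface behavior, and running buffer alone would never reveal that. In rAAV8, heating makes VP1/VP2-containing capsids stick and reduces the hump. I do not know whether thawing does anything similar to AAV5, so I cannot trust cycle zero as a fixed background.

I will recover the negative-mass events and set identical capsid windows on both sides of zero. For each cycle number, U is the negative count divided by the sum of both counts. Then I will plot the 0 to 2 MDa and −2 to 0 MDa totals against U. If they move together, an artifact is likely, though their difference is no reliable measure of debris. The hump stays unassigned until I have sedimentation velocity at 230 and 260 nm.

Any peak at genome mass needs a nuclease digest. I also want an internal standard, because selective loss of full particles would resemble emptying. The thaw limit will rest on whichever changes survive those checks.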